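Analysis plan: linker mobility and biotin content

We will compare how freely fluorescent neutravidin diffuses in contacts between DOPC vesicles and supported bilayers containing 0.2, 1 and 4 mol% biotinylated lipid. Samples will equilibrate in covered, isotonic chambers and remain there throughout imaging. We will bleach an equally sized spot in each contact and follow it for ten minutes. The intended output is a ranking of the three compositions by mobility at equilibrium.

Use standard photobleaching recovery analysis, and read weak recovery as low mobility. That reading becomes misleading when it is carried over to a hyperosmotic shock, where opening blisters displace linkers that had looked stationary. These contacts stay at osmotic balance and the ranking concerns passive motion, which is just what recovery measures.

For each contact, subtract background and correct the spot intensity for fading during acquisition in the usual way. Scale the curve so that the prebleach level is one and the first postbleach value is zero. Where it reaches a plateau, fit the recovery and report the half-time and mobile fraction. Where it stays flat, report the linkers as immobile over ten minutes, without forcing a fit.

Treat each vesicle as one observation, keep track of which preparation it came from, and compare contacts of similar size so that the bleached share is alike. Plot the curves by biotin content, then rank the compositions by the speed and extent of their recovery.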